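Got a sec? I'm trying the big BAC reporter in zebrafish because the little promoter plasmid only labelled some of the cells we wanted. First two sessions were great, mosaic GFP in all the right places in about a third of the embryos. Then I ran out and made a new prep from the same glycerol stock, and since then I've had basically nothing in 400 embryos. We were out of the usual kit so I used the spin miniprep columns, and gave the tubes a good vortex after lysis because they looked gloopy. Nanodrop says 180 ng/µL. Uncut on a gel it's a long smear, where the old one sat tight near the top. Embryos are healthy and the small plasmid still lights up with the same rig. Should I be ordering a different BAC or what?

Keep your BAC. You almost certainly sheared this prep, since vortexing and spin columns both break DNA that large, which fits the smear. The Nanodrop counts fragments and bacterial DNA too.

1. Streak the stock on selective plates, check a few colonies by PCR across the reporter junctions, and grow 200 to 500 mL overnight.
2. Use your original kit or a BAC-rated gravity column such as NucleoBond BAC 100. Mix only by gentle inversion and lyse for no more than five minutes. Gloopiness after lysis is normal.
3. Let the pellet dissolve overnight at 4°C without overdrying it first. Use wide-bore tips and store it in the fridge.
4. Look for a tight high band uncut, and crisp bands of the predicted sizes after a restriction digest.
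5. Inject at the dose that worked before, with the small plasmid as a control in a separate batch of embryos.

If the kit hasn't arrived, gentle alkaline lysis and isopropanol precipitation will preserve the BAC, though the dirtier DNA may cost you some embryos.

If an intact prep gives the wrong digest pattern, try other colonies, as BACs occasionally rearrange. If it looks right but stays dark and you're using Tol2, try fresh transposase mRNA.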